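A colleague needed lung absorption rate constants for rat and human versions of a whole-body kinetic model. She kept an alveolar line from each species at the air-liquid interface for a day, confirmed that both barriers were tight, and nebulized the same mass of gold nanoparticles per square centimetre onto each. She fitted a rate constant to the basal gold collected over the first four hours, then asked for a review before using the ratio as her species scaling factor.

The ratio is not ready for the model. Each line builds its own surface liquid, and depths can differ severalfold. Deeper liquid dilutes particles and lengthens their journey, which your fit would record as slower epithelium. Repeat the run, pipetting the liquid off unrinsed spare inserts just before exposure. Depth in µm is 10 × volume (µL) / area (cm²), plus whatever the nebulizer adds. Assay apical rinses, cells and basal medium separately, early and late. Apical retention followed by catching up suggests a depth effect without proving it, so match depths and refit before scaling between species.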